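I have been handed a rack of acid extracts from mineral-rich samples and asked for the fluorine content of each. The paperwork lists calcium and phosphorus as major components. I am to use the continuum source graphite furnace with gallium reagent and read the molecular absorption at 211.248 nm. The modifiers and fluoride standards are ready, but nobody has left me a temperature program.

My instinct is to use plenty of heat on calcium salts. But I only need to make GaF, and with excess gallium and modifiers that happens readily at 1200–1300 °C. Further heating probably frees calcium atoms, which bind fluorine almost as strongly as gallium does. By 1600 °C I could be losing around 20%, while a growing phosphate spectrum adds false signal. Clean standards would warn me of neither.

So I will pyrolyze at 500 °C, try vaporization temperatures from 1000 to 1600 °C on both standards and extracts, and stop just above the best response. I expect to choose 1300 °C. The 20% is a thinly supported guide, so I will test recovery with and without my own interferents.

Then I will dilute to roughly 0.1 mg/L and add 0.1 mg/L to a matching portion. Integrated absorbances give me c = c_added × (A_sample − A_blank)/(A_spiked − A_sample), which I multiply by the dilution factor. That leaves spectral overlap uncorrected, so wherever I still see phosphate structure, I must dilute again.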